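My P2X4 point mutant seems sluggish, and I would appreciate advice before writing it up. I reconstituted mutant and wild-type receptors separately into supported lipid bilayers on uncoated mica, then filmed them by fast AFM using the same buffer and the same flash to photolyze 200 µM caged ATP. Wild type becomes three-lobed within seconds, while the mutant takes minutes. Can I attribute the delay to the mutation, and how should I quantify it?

Yes, that is the reasonable reading. A response lasting minutes casts doubt on the support when receptors are stuck directly to a strongly adhesive coating such as polylysine, which may restrain subunits or sequester ATP. Yours sit in bilayers with no such coating, and the prompt wild-type response shows that this setup allows rapid movement and delivers enough ligand. Keep your preparation and go on to the ordinary kinetic analysis.

Set time zero at the flash and follow every receptor that was clearly resolved beforehand. With the sample identities hidden, note when each first becomes three-lobed. Plot the responding fraction against time, keeping nonresponders in the denominator, and report the plateau and the time to reach half of it. Estimate uncertainty from independent reconstitutions, and include the usual UV-only and washout controls.

You can then state that the mutation slows the ATP-induced shape change under these conditions. An ATP concentration series would help distinguish impaired binding from slower rearrangement. Any claim about pore opening will need a functional measurement, such as current recording.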